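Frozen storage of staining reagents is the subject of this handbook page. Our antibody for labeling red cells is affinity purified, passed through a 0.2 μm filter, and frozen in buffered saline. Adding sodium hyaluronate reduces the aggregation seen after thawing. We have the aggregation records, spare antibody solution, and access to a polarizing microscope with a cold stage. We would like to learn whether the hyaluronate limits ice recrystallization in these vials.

Most people would begin by comparing ice grains in the storage solution with and without hyaluronate, and that is the right experiment here. It can underestimate inhibition when the real freezing mixture includes cells, which may change an additive's activity. Such work calls for extra groups containing cells with and without additive. Our antibody is purified and filtered, and it meets red cells only after thawing, so two groups suffice.

1. Make up antibody solution with and without the protective concentration of hyaluronate. Keep protein and salt levels equal, because solutes themselves influence ice growth.
2. Prepare each solution independently at least three times, so that a difference can be judged against normal variation.
3. Let a 6 μL drop fall about 1.5 m onto a −78 °C slide. This gives every sample a fine-grained starting point.
4. Allow 20 minutes at −8 °C, during which large crystals grow at the expense of small ones.
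5. View the ice through crossed polarizers and take the mean size of the ten biggest crystals per field. These show coarsening most clearly.
6. Divide the hyaluronate value by the control value, and compare the log sizes with a t test, using one value per preparation. A ratio convincingly under one shows inhibition.
7. Verify the answer with a time course. Adjust both solutions to 60% sucrose by weight, quickly freeze 6 μL between slides, and record an image every two minutes for 50 minutes at −8 °C. An inhibitor should slow growth.

Accept the result as it stands. Smaller grains make inhibition a possible contributor to reduced aggregation, although they do not establish cause. Unchanged grains, measured with good precision, count against that explanation.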